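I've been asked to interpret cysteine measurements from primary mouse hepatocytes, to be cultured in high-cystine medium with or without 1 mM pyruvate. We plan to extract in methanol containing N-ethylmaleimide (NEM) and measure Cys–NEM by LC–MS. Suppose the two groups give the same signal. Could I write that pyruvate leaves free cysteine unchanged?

I need to think about what the trap collects. NEM reacts irreversibly, so it draws cysteine out of any adduct that reverses during handling. In bile duct cancer cells with high cystine uptake, pyruvate binds cysteine as an adduct, 2MTDC, which NEM extraction depletes. Pyruvate raises that adduct without lowering Cys–NEM, possibly hiding a fall in free cysteine. For hepatocytes this is only a risk, so I should check.

Ordinarily I'd match pyruvate, but here it is the treatment. I'll keep the NEM wells and extract parallel wells in 500 µL of plain 80% methanol for 2MTDC and triose phosphates. I'll also put a known amount of cysteine, pre-reacted with excess pyruvate, through both solvents to estimate NEM-labile 2MTDC as a share of Cys–NEM.

Cysteine's irreversible triose phosphate conjugates, 1DC and 3GC, can offer support, but only if triose phosphates and export into the medium hold steady.

For now, I'll write that chemically available cysteine is unchanged. If the bound share is small, the usual assay stays. If it is substantial and differs between groups, I'll report 2MTDC separately.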